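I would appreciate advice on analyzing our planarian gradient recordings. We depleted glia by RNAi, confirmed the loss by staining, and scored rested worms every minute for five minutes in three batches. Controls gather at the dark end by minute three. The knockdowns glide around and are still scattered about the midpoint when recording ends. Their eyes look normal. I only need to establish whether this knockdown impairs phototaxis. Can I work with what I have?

Glia-depleted planarians can look nearly normal at rest and show a clear defect only after sustained activity. When rested groups look alike, it is therefore worth retesting them after about 20 minutes of shaking under direct light. Your rested knockdowns already fail to reach the dark end, so that challenge would add little. Go ahead with your existing recordings.

Plot mean position against time for both groups, including every worm that never arrived. For minutes one through five, compare each group's mean with the arena midpoint using one-sample t-tests and Bonferroni correction. Then compare knockdowns directly with controls in a model that allows for batch and repeated observations. Base your conclusion on that contrast and its confidence interval, because failing to differ from chance does not itself establish a difference from controls.

Extract speed and heading from the same videos to see whether the worms move poorly or steer poorly. If the contrast holds, report that the knockdown impairs phototaxis. Attributing this specifically to glia would take further work, since the gene may act in other tissues.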